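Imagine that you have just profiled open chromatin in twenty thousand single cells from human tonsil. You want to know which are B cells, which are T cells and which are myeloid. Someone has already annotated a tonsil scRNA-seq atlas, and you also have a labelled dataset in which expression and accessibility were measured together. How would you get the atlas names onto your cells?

You use the paired cells as a bridge, and most of you would give it peaks to preserve the enhancers. Start with gene activity instead. Any one cell misses most peaks, so pooling can improve accuracy, apparently by shedding more noise than signal. Add up fragments across each gene and 2 kb upstream, treating both ATAC datasets alike. Predict continuous type scores from the paired cells' RNA, regress those scores on their gene activity, and apply that model to your cells. The highest score wins. Evidence across tissues is lacking, so test both inputs on held-out paired cells.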